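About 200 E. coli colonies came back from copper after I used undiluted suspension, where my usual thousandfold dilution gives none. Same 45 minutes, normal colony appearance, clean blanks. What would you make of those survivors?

They're most likely ordinary survivors that you can now see because you loaded a thousand times more cells. In a wet film on solid copper, the percentage of E. coli killed can stay roughly constant up to about 10⁹ CFU/mL, possibly because the metal keeps supplying ions. At the same percentage kill, 200 colonies from neat suspension predicts 0.2 from your usual dilution, so you'd get none about 80% of the time. The two results agree, and they give you no reason to suspect resistance.

That proportionality may not hold in every setup. Piled-up cells may shield one another if the drop dries, while dead cells and carried-over broth can bind copper ions. To check yours, I'd do the following:

- Wash cells from one culture in your usual diluent, then test neat, tenfold and hundredfold dilutions in triplicate at the same drop volume. Counts near 200, 20 and 2 mean a constant surviving fraction, while a much steeper fall suggests protection by crowding. If washing alone removes the survivors, it was probably the broth.
- Add 60 and 90 minute exposures with the neat suspension. I'd expect the counts to dwindle towards zero.
- If they persist, regrow three to five colonies, confirm they're E. coli, and test them beside the parent at matched density. Grow them all the same way, since broth-grown cells can be harder to kill than agar-grown ones. Only repeatably better survival would suggest a heritable change.

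Meanwhile, calculate this run's log reduction against a control with the same loading, and report your usual zeros as below the detection limit.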